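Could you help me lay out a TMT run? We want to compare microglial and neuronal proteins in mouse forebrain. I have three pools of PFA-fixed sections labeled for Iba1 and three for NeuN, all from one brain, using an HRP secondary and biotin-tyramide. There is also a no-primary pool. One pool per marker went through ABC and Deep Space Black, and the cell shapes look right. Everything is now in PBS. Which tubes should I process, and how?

Process all seven, including the two you stained. Submitting only unstained tissue might seem safer, given the avidin in ABC, but falling from three pools to two raises your standard error by about 22%. After harsh lysis, stained pools generally give profiles much like unstained ones, probably because denatured avidin releases the biotin.

1. Sonicate the pools individually in 4% SDS, 1% deoxycholate and 50 mM TEAB, and hold them at 99 °C for 60 minutes. Do not soften this step, because gentler extraction is unvalidated for stained tissue.
2. Spin out debris, take equal protein amounts, reduce and alkylate.
3. Bring SDS down to 2%, bind to streptavidin beads, wash and digest on the beads.
4. Allocate seven TMT channels at random, flagging the stained pools.
5. Inspect total signal before normalization, then run PCA and hierarchical clustering. The stained Iba1 pool should fall among the microglial samples, and the stained NeuN pool among the neuronal ones.

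Adjust for staining or drop those pools only if they deviate consistently by more than their unstained partners differ. With one brain, report these as technical replicates.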